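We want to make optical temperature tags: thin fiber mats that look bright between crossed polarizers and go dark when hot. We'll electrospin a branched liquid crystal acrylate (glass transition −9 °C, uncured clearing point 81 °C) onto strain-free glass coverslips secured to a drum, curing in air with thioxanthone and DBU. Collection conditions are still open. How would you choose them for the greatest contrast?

Background birefringence from the backing would be most people's concern, but strain-free glass takes care of it.

The harder part is that your signal comes from a short-lived arrangement, which has to be bonded in place before it disappears. It's natural to keep anything so perishable cool. Yet the bonding is sensitive to temperature too, and delaying it can lose more than the coolness saves.

In your tags, the jet orients the mesogens and acrylate crosslinks preserve whatever orientation remains at gelation. A slow cure would leave the bright state dim, and you might blame the mesogen for the poor contrast.

I would collect warm. These oligomers can keep better alignment and fiber definition at about 50 °C than on an unheated collector, most likely because quicker curing more than offsets quicker relaxation. The evidence is qualitative, so I can't promise how much contrast you'll gain.

Bring the coverslip surfaces to about 50 °C with an infrared lamp, staying below the clearing point, and keep the chamber near 26 °C. Encourage fast gelation with 8–16% thioxanthone and 12–20% DBU relative to oligomer, under 0.4 W/cm² at 365 nm. Spin an unheated set of equal thickness, wash both sets in dichloromethane, and compare their birefringence. If the tags are still dim, investigate cure speed before you try cooling.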